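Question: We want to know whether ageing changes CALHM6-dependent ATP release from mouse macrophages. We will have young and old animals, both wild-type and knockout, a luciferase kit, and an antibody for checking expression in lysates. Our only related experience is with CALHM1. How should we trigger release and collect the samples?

Best answer: Be careful about carrying a method between proteins when all you can verify is expression. Similar proteins can differ in delivery, and one that never reaches its workplace looks feeble. In the yeast Komagataella, a nuclear address tag that serves Cas9 gives poor editing with another nuclease, MAD7, possibly because too little enters the nucleus.

CALHM6 probably remains intracellular until recruited to the surface, so a borrowed assay could read zero at both ages and hide a real difference.

Skip the brief calcium removal used for CALHM1, which yields no detectable CALHM6-dependent release even with good expression. Keep resting cells in normal calcium-containing medium for three hours with 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 against ATP breakdown, all added together. At each age, subtract inhibitor-only baselines, then subtract the knockout's rise from the wild type's.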